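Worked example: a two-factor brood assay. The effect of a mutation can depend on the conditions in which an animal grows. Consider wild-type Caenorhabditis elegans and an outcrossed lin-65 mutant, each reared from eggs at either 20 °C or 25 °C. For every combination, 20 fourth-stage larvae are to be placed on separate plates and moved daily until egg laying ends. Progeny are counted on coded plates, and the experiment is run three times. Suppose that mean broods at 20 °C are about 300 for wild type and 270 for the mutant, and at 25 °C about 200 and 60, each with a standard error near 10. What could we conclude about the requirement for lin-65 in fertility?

Start by comparing the genotypes within each temperature. At 20 °C, the mutant produces about 30 fewer progeny than wild type, a reduction of 10%. The standard error of that difference is roughly 14, so the evidence for a defect is marginal. At 25 °C, the mutant produces about 140 fewer, a reduction of 70% that is far beyond sampling error.

Next, ask whether the effect of the mutation changes with temperature. The difference between the two deficits is 110 progeny, with a standard error of roughly 20. Proportions tell the same story, since warming costs wild type a third of its brood and the mutant nearly four fifths. The formal test is the genotype-by-temperature interaction, with the three runs included as blocks.

Could a heat shock response at 25 °C explain the loss instead? This temperature is near the warm end of the normal culture range and is mildly stressful, but it is well below the roughly 33 to 35 °C usually used for heat shock. More importantly, both strains experience it, and its cost to a normal animal is already measured by the fall from 300 to 200. A mutant that responded in the same proportion would produce about 180 progeny, three times the number observed. If the mutant copes unusually badly with mild heat stress, that would be a mechanism for its phenotype, and the comparison would still hold. Outcrossing makes an unrelated background mutation less likely, and coded plates protect against biased counting.

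We can conclude that the requirement for lin-65 in fertility is temperature dependent. The mutation has at most a modest effect at 20 °C, but normal lin-65 function is needed to sustain a wild-type brood at 25 °C.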